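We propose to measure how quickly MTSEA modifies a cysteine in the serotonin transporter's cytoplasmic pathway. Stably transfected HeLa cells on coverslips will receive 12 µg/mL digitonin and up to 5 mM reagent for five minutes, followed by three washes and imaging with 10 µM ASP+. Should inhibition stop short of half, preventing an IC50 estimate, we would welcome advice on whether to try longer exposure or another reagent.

Reviewer's comment: Both fallbacks assume that what is added arrives at an enclosed target. When enclosure is the limit, generous time can still leave much of the material untouched, and the response comes out too small. Protein clumped on silica beads yields fewer identifications after overnight room-temperature digestion than after a brief hot protocol, possibly because the enzyme cannot get into the clumps.

In this proposal the enclosure is a lightly permeabilized plasma membrane. Transporters spared by it will keep binding ASP+, so the authors would underestimate the rate and might call an exposed residue buried.

They should vary the detergent first. Despite its reputation for permeancy, MTSEA can leave inhibition incomplete at 5 mM when digitonin is this low. MTSET is no rescue, as it can fail even after permeabilization. I recommend five-minute curves from 1 µM to 5 mM MTSEA at digitonin doses from zero to above 25 µg/mL, each normalized to its own reagent-free cells. They should verify that fluoxetine-sensitive fluorescence persists at the membrane, select the lowest dose that gives maximal inhibition, and only then extract a rate.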